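Staining zebrafish muscle is meant to reveal damage from steroid treatment. I read that the fibres can look perfect unless larvae are first warmed to make them swim, probably because rest puts too little strain on them.

In camelina embryos, Agrobacterium inoculation can yield extra shoots after needle pricking, yet does nothing without it. Nobody knows why. The common pattern is an effect that needs a second challenge before it appears.

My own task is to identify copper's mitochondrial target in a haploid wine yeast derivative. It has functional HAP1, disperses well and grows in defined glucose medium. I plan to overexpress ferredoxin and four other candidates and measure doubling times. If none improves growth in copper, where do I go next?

Copper supplies one challenge, but my host has no underlying respiratory weakness to match the warming or the needle. Extra protein might be superfluous, leading me to reject a true target. Among laboratory strains, ferredoxin protects Hap1-defective BY4741, while W303 and HAP1-restored cells show no benefit. I suspect that my strain would side with the latter.

I would move the plasmids into BY4741, with and without restored HAP1, and titrate copper nitrate from about 0.6 to 1.1 mM. A hit confined to the defective host would still count. The choice of handicap matters, as antioxidant deletions can wipe out or reverse rescue. Back in the wine strain, I would test weakened alleles at a dose that hardly affects the parent.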